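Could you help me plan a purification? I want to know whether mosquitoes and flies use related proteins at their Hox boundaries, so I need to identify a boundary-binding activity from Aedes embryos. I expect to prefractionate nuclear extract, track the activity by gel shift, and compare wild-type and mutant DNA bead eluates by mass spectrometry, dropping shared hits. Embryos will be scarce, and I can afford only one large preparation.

Dropping shared hits could cost you the factor, since some can bind mutant beads, and heavy background may hide it anyway. Spend an aliquot on trying a crossed pull-down.

Split the fraction, in 0.15 M KCl with 15 µg/mL poly(dI-dC), between wild-type and mutant beads. After an hour, move each supernatant onto fresh beads of the other type, keeping bead volumes equal. The final mutant control now sees factor-depleted extract. Wash all four sets with increasing salt, elute with 1 M KCl, and run gel shifts and a silver stain.

I can't promise the second round will look better. If it is cleaner, whether through loss of sticky proteins or something else, the same gels settle your choice.

After the large run, rank control-subtracted hits by spectral count, without favoring fly homologs. Test leaders in combination too, as binding may need several subunits, and verify by competition and supershift.

Commit your embryos to crossing if it retains most wild-type activity while reducing background or control activity. Failing that, use one pass.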